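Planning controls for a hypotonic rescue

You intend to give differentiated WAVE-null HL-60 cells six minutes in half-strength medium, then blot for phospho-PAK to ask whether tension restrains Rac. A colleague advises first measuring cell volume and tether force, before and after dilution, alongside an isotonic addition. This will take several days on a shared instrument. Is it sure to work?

Without those measurements, you could credit tension for a rescue with no evidence that tension changed. These cells swell about twofold and their Rac signalling matches equally diluted wild type, while tether force shows no detectable lasting elevation. Laboratories' findings conflict, which makes a local check necessary.

Yes, this is a working way to see whether apparent tension rises, though nobody has ranked it against alternatives. It won't explain a flat force or exclude a tension sensor.

Measure both quantities, add an equal volume of deionized water carrying the medium's supplements, and remeasure the same cells at 3–15 minutes, concentrating on the period up to your six-minute harvest. Confirm swelling. Alongside the sham, include a treatment known to alter force.

- If that treatment registers and the confidence interval rules out a meaningful increase, dilute further and retest intact cells.
- If you can neither show nor exclude an increase, refine the measurement and repeat it.
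- If force clearly outstrips sham, proceed to the blot at that dilution and time, with controls for other osmotic effects.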